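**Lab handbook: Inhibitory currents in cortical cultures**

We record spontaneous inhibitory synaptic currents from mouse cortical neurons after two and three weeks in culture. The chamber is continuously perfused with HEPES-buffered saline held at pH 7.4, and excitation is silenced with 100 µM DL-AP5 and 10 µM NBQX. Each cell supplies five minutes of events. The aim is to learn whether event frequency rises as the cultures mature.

1. Check the working pH. Near 7.0, the L-isomer in DL-AP5 potentiates the acid-sensing channel ASIC1a, so mildly acidic experiments need pure D-AP5. This bath stays at 7.4, where that effect is negligible.
2. Keep the DL-AP5 and NBQX as written. The racemate supplies 50 µM D-AP5, which gives the usual NMDA receptor block.
3. Let the blockers equilibrate before recording, so that excitatory events do not enter the count.
4. Divide each count by recording time and compare ages as usual. No additional ASIC control is needed.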